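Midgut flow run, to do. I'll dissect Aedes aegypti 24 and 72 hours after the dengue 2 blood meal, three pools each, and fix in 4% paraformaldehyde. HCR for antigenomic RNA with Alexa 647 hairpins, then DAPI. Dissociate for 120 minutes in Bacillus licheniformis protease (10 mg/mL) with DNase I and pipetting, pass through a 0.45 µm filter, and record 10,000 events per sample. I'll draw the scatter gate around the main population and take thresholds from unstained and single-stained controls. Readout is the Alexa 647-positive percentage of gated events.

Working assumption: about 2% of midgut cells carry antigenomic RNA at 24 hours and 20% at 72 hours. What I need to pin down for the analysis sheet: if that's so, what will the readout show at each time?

The positive percentage can only track infection if cells reach the cytometer. Midgut cells are several to tens of micrometres across, and even their nuclei are far larger than a 0.45 µm pore. The filter will therefore retain essentially all of them, infected or not.

The filtrate will contain fine debris and perhaps some released fluorescent material. I might eventually collect 10,000 events, but a gate around the main population would enclose debris and instrument noise. Unstained and single-stained controls would still give me thresholds without making those events cells. The giveaway would be the absence of DAPI peaks from nuclei.

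As written, the readout will show no meaningful percentage at either 24 or 72 hours, probably just near-zero or erratic background. I need to replace the filter with a cell strainer of about 40–70 µm, check for intact cells under the microscope, and gate on DAPI-positive singlets. Only then should I expect roughly 2% and 20%.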